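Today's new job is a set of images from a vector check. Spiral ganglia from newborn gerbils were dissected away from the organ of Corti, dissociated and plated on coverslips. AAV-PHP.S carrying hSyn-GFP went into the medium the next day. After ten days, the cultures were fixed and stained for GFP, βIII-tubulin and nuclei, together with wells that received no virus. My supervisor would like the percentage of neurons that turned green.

I remember that injecting this vector into a pup's cochlea can light up most inner hair cells, neuronal promoter notwithstanding. That is when thick slices across the modiolus are needed to display the sensory row with its neurons. Here, though, the organ of Corti was removed before any virus arrived, and the plated cells are all open to view. Ordinary coverslip counting answers the question. I'll set the GFP cutoff from the virus-free wells, divide double-positive cells by all βIII-tubulin-positive cells, and give the percentage for each culture.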